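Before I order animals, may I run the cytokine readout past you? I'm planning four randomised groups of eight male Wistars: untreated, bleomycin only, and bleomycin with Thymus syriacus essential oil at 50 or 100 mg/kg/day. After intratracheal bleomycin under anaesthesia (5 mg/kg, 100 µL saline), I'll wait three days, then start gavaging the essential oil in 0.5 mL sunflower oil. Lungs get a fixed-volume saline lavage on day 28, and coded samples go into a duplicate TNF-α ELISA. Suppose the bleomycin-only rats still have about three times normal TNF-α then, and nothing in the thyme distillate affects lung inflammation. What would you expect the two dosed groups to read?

With the distillate assumed inactive, the dosed rats still differ from the bleomycin-only rats in two ways: they receive sunflower oil, and they are gavaged daily for about 25 days.

Sunflower oil supplies linoleic acid, an eicosanoid precursor, and vitamin E, which could temper oxidative injury. Roughly, 0.5 mL provides 4 kcal, 0.3 g of linoleic acid and 0.2 to 0.3 mg of vitamin E. A rat eating ordinary chow already takes in around 70 kcal, 0.3 to 0.6 g of linoleic acid and 1 to 2 mg of vitamin E daily. The antioxidant increment is therefore small and far below pharmacological dosing. The linoleic acid increment is appreciable, but tissue arachidonate responds weakly once dietary needs are met. Dosing also begins after the initial oxidative insult. A modest shift is possible, but even lowering TNF-α from three times to twice normal would require removing half the bleomycin-induced excess, which is a lot to expect from this supplement.

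Repeated gavage can raise corticosterone, which suppresses TNF-α, while aspirated oil can provoke lung inflammation. Rats generally habituate to competent dosing, and 0.5 mL is only about 2 mL/kg. Aspiration would more likely produce an occasional high reading with lipid-laden macrophages than shift both groups consistently.

Both dosed groups should therefore read about three times normal, similar to bleomycin alone, with no systematic difference between 50 and 100 mg/kg. Giving the bleomycin-only and healthy groups the same sunflower oil gavage would require no extra animals and would allow any observed benefit to be attributed to the essential oil, although it does not change this prediction.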